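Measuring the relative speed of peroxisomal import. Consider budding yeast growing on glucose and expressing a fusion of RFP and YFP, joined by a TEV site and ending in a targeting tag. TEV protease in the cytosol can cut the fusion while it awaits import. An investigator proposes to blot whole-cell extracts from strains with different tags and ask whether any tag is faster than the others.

A quick reading of similar lanes would declare the tags equally fast, and could be badly wrong. Two tags can look equally cleaved while their ratios of peroxisomal to cytosolic RFP differ roughly tenfold at high protease. The similarity in cleavage has not been put into numbers or established beyond one reporter, and it remains unexplained.

The dependable record is the position of RFP. An early cut removes its targeting tag and leaves it in the cytosol. After import, it stays in the organelle even if cut. Collect confocal images at zero, low, intermediate and high protease, and compare the brightness ratio between tags at each level. Keep it as a ratio, since a percentage imported depends on an assumed peroxisomal volume.

For protease-free confirmation, express tagged VioE-YFP moderately alongside cytosolic VioA and VioB. Measure the green pigment by HPLC against a matched pex5Δ strain, expecting less with better import.

Base the ranking on these two readouts, and treat the blot only as evidence of cutting until it has separated known fast and slow tags.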